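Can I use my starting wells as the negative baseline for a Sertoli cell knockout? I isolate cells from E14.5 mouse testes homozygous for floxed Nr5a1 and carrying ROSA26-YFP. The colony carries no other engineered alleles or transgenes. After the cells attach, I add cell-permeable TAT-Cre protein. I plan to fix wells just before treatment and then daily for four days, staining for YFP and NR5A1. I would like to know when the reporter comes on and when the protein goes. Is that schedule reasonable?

Yes, your starting wells are a sound baseline.

Baselines become a problem when the embryo makes its own Cre and someone takes a published deletion date as the start of activity. The AMH-Cre transgene in Plekha5, usually cited as acting at E14–15, can label essentially all Sertoli cells by E12.5, with NR5A1 disappearing about a day later. Documenting onset with that line requires sampling before E12.5. The evidence is limited and results differ among labs, so its users should check their own colonies.

Your mice have no Cre gene. The cells first meet the enzyme when you add it, so you already know the earliest possible moment of recombination and need no younger embryos. Go ahead as planned.

1. Fix the starting wells, treat the rest, and collect daily. Keep vehicle-treated wells for each day, since culture alone can change expression.
2. Treat reporter cells with wild-type Nr5a1 alongside them to separate the effects of TAT-Cre from those of the knockout.
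3. Stain for YFP, NR5A1 and a marker such as GATA4 or WT1. AMH and SOX9 can fade after NR5A1 loss. GATA4 and WT1 also label other somatic cells, so establish Sertoli purity in the starting wells.
4. For each independent preparation, calculate the fraction of Sertoli cells expressing YFP and the fraction of YFP-positive cells lacking NR5A1. Use the vehicle wells to confirm that the NR5A1 stain worked.
5. Confirm target excision by PCR on sorted YFP-positive cells. Do this early, in case recombined cells die.
6. Report reporter activation and protein loss separately, each as an interval between collections. If labeling has already plateaued on day one, it occurred between treatment and day one.

Some YFP-positive cells may still contain NR5A1 at first, because existing RNA and protein take time to decay. Extend the series only if the protein persists at day four.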